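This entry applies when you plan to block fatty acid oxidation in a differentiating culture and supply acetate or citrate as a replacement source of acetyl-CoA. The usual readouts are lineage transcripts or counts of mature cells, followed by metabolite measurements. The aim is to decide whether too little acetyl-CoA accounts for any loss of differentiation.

1. Test the supplement by itself before measuring metabolites. At 5 mM, either compound lowers ciliated and goblet transcripts in mouse airway cultures, even at corrected pH, so a real rescue could go unseen. Outcomes depend on the lab and system, so use your own cells and readout.
2. Include pH- and sodium-matched vehicle, inhibitor, combination and day 0 samples in at least three independent cultures, so each effect has a baseline.
3. If the supplement suppresses differentiation, reduce the dose and repeat the rescue. A tolerated dose could prove too weak, so then verify that it replenishes acetyl-CoA under blockade.
4. With oxidation intact, block SLC25A1 and ATP citrate lyase separately from the start of differentiation. This can reduce ciliation, though not every lab sees it. A matching defect fits a shortage without proving that your inhibitor acts that way.
5. Before trusting an unchanged culture, confirm depletion through histone acetylation and try knockdown or BMS-303141, since an ineffective block tells you nothing.
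6. Count a failed rescue against shortage only if one dose both spares differentiation and restores acetyl-CoA. Otherwise, record it as inconclusive.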